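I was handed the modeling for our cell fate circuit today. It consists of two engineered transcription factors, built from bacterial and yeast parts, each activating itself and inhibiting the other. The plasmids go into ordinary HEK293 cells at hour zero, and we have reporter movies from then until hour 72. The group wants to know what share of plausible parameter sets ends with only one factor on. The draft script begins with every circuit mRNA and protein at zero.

Before launching anything, I need to decide whether that first state is realistic, because a circuit with several stable outcomes can remember how it began. I would distrust the zeros if either factor had been expressed before hour zero, as it might be in a stable line. The simulation would then invent a period without inhibition, and otherwise workable parameter sets could tip the wrong way. I would have to solve the resident regulators' steady state for each draw and start there.

But these cells first meet the plasmids at hour zero, and neither factor is native to them. There is no earlier expression to represent. Any early imbalance as the proteins build up belongs to the experiment, and equilibrating them beforehand would erase the very decision I am supposed to study.

So I will keep the script's zeros. I will supply plasmid dose as an input, draw the parameters, integrate to hour 72 and apply the same on and off criteria used for the movies. The share with exactly one factor on goes to the group, along with the sampling ranges.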